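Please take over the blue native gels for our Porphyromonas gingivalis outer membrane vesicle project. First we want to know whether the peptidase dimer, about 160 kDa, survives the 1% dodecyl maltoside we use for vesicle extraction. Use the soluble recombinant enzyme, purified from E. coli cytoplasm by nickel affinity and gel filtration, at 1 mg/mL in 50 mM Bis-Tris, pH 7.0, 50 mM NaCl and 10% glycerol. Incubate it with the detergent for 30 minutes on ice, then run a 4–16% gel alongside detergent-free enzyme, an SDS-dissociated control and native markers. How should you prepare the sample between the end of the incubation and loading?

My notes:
The amounts come first. At 1%, dodecyl maltoside is about 20 mM, over a hundred times its critical micelle concentration, which gives roughly 150 µM micelles against 6 µM dimer. A soluble enzyme with no lipid around it will bind little of that, so I will be loading a lot of empty, neutral micelles. Left alone, they would soak up Coomassie arriving from the cathode buffer and could streak the very lane I care about. That is the reason for adding G-250 to the sample, and it applies even though this protein needs no help staying dissolved.

Could the dye itself split the dimer? The customary quarter of the detergent concentration is 0.25%, about 3 mM, or one dye molecule per six or seven maltosides. Those mixed micelles are anionic and can loosen fragile assemblies. However, they also form during the run whatever I add, and nothing here suggests an unusually weak interface. Any such error would also point towards dissociation, so an intact dimer would still answer the question.

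The buffer gives me little to fix. Bis-Tris at pH 7.0 matches the gel system, 50 mM NaCl is low enough for decent stacking, and 10% glycerol will sink the sample. Desalting or removing detergent would only give separated subunits a chance to pair up again. As for resolution, a bound micelle of around 70 kDa could make an 80 kDa monomer resemble a dimer, but that needs a substantial hydrophobic surface, which is unlikely on an enzyme purified from cytoplasm without detergent.

I am fairly confident the ordinary preparation is right. After the 30 minutes, I will add 1 µL of 5% G-250 to each 19 µL of sample on ice, mix gently and promptly load about 3 to 5 µL, with no heat, SDS or reducing agent. The detergent-free enzyme gets the same dye addition so that maltoside is the only difference between those lanes, and the gel starts in dark blue cathode buffer.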